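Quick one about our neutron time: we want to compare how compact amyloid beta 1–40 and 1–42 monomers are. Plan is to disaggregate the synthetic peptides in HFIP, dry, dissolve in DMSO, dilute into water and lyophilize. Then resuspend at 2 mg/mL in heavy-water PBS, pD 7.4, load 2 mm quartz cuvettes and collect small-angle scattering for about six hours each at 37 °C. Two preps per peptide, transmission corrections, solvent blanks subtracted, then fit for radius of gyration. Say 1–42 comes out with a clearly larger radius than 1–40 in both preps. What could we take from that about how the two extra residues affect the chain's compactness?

Small-angle scattering averages over everything in the cuvette, and at a given mass concentration, each species contributes to the forward intensity in proportion to its molecular mass. Just 1% of the peptide in 100-mers scatters about as much at zero angle as all the remaining monomer. The fitted radius of gyration therefore describes the monomer only if the sample stays almost entirely monomeric.

Yours won't. At 2 mg/mL you have roughly 450 µM peptide, far above the low-micromolar or lower solubility of these peptides in physiological buffer. HFIP and DMSO break up existing aggregates, but they don't prevent new ones, and dilution into water followed by lyophilization can create seeds. In PBS at 37 °C, I'd expect 1–42 to start assembling within minutes and be substantially aggregated during the six hours. The 1–40 may well aggregate too, but more slowly.

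So a larger radius for 1–42 would most likely reflect its greater aggregation, and you couldn't take anything from it about chain compactness. Both preps would share that bias, and blanks and transmission corrections won't remove it. For scale, a disordered monomer this long should have a radius of roughly 1–2 nm, and two more residues would add only about 3% if the chain behaved the same way.

If you do collect these data, split them into short time slices and calculate the apparent mass from the absolute forward intensity. Monomers should give about 4.3 and 4.5 kDa. A flat time course alone isn't enough, since aggregates could form before the first frame.

For the monomer question, I'd use freshly size-exclusion-purified peptide, cold and at tens of micromolar or less, and compare hydrodynamic radii by diffusion NMR. Those conditions would give very little neutron signal, so the beam time is better spent comparing the assemblies the two peptides form.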